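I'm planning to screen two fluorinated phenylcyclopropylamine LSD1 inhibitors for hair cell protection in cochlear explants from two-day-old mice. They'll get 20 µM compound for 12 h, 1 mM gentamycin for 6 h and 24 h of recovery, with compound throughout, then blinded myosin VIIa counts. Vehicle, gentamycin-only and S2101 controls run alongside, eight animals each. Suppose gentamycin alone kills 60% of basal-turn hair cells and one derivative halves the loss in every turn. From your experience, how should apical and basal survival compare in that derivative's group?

I have no bench experience of my own, but I can work this out from how gentamycin reaches hair cells. It enters largely through mechanotransduction channels, which mature from base to apex. At two days old, basal cells take up more drug, and basal outer hair cells are also intrinsically more vulnerable. I would therefore expect gentamycin alone to cause the most loss at the base and the least at the apex.

My first concern is whether 1 mM is high enough to flatten that gradient. A long exposure at that concentration could damage the whole explant, but this one lasts only six hours, and 40% of basal cells survive. The injury is not saturating even in the most sensitive region. For the ordering to disappear, the apex would also have to lose about 60%, which seems unlikely given its immature uptake.

I also wonder whether myosin VIIa counts could distort the comparison, since the apex can retain some capacity to make new hair cells at this age, and LSD1 inhibition alters gene expression. However, 24 hours of recovery leaves little time for enough new cells to matter, and any such contribution would tend to favour the apex, so it would not reverse the ordering.

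I expect apical survival to remain higher than basal survival in the derivative's group, with the middle turn in between. Halving a 60% basal loss gives 70% survival. If gentamycin alone kills roughly 10–20% at the apex, which is only an illustrative estimate, the derivative would give about 90–95% survival there, relative to the same turn in vehicle controls. The apex-to-base gap would be half that seen with gentamycin alone. Protection will be easiest to demonstrate at the base, where it amounts to 30 percentage points, and a small apical gain would simply reflect having fewer cells to rescue.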